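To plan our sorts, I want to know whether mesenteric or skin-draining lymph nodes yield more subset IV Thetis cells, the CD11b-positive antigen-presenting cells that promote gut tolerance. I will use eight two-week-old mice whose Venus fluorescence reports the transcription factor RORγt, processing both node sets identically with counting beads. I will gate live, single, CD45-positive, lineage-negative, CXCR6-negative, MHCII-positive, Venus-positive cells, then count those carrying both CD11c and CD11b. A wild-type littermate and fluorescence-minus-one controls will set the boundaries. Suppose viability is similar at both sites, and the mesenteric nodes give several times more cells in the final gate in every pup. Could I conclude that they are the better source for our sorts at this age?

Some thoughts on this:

Cells can first go missing during dissection and digestion, since antigen-presenting cells cling to stroma and nodes from two-week-old pups are tiny. Beads correct for the fraction of suspension you acquire, though not for cells left in the tissue. That would matter for a claim about true abundance, but you want recoverable cells, and any left behind would also be unavailable for sorting. Identical processing and similar viability make selective damage unlikely. Likewise, if mesenteric nodes win partly by being larger, they still give you more cells.

At the cytometer, the question is what else enters the gate. Group 3 innate lymphoid cells are the main concern, because they express RORγt, can carry MHCII and are plentiful in mesenteric nodes. Your CXCR6 exclusion removes most of them, and requiring both CD11c and CD11b narrows that route further. The lineage gate removes RORγt-positive T cells, while CD11b distinguishes subset IV from the other Thetis subsets.

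Conventional dendritic cells and macrophages can carry CD11c, CD11b and MHCII, so they could inflate the count if they appeared Venus-positive. Your wild-type littermate shows where their autofluorescence ends, the fluorescence-minus-one controls account for spillover, and singlet gating limits signal borrowed from attached lymphocytes. Venus also reflects current or recent expression, so it will not mark every cell that once expressed RORγt. To create a severalfold difference from equal true yields, contaminants would have to make up most of the mesenteric gate, which is implausible with those safeguards.

Rare populations also give noisy counts, but each pup supplies its own comparison. If neither site were better, eight pups would all favor the same one only about once in 128 experiments, and your difference is large as well as consistent.

Yes, you could conclude with good confidence that mesenteric nodes are the better source of subset IV cells at two weeks with your preparation. Go ahead as planned.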